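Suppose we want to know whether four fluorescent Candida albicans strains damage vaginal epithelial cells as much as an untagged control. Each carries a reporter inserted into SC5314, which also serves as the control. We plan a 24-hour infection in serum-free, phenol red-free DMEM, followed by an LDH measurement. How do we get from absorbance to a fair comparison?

Injured cells leak LDH. Within the assay's linear range, a well's absorbance A is the uninfected background U plus a term proportional to the extra enzyme released. Complete lysis gives a reading L, so the fraction released by infection is

D = (A − U)/(L − U).

Dividing a tagged strain's D by the parent's cancels the denominator:

R = (A_tagged − U)/(A_parent − U).

For R to be informative, the medium must let that genetic background cause measurable damage. This is in doubt with clinical vaginal isolates, which can filament poorly in shaken, serum-free DMEM and might read as harmless beside a working reference. For them, a pilot against RPMI would be warranted.

Here, all four strains derive from SC5314, which forms hyphae in DMEM. The control therefore represents their background, and any loss relative to it is what we want to detect.

Keep DMEM, infect with equal yeast counts, and calculate R across independent experiments. Read values near one as retained damage, and set aside any tagged strain that falls reproducibly short.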